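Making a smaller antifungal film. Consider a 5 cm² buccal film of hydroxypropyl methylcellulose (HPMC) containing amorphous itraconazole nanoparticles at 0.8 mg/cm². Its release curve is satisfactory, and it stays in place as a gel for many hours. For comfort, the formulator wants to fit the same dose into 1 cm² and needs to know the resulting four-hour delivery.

Shrinking the film raises its loading to 4 mg/cm². It seems cautious to assume that each square centimetre will release at least as much as before, yet it may release considerably less. Amorphous particles can feed drug into a lingering gel faster than it diffuses out, probably causing precipitation there. HPMC's reputation for inhibiting crystallization is no guarantee.

Cast the small film and test it beside the original, using enough medium to dissolve the entire dose. Calibrate for release as low as a few percent, record disintegration times, and plot both percentage and mass per area.

If the concentrated film gives less per area, replace HPMC with a matrix that breaks up sooner, such as hydroxypropyl starch. Changing the plasticizer is unlikely to recover the loss, and additives that benefit the original may do nothing at the higher loading. Confirm the new film's uniformity and storage crystallinity.

This behaviour has little documentation across drugs. Check it for itraconazole with intermediate loadings and with assay and X-ray diffraction of used films.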